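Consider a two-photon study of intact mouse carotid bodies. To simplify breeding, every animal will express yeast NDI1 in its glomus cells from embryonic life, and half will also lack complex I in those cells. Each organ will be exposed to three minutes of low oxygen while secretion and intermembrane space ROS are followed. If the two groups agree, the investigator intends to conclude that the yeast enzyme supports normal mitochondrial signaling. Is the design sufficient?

The two groups can agree while sharing an abnormality. Acute hypoxia normally lowers matrix ROS in glomus cells, but with NDI1 it raises them, whether complex I is present or absent. The planned readouts conceal this, since NDI1 restores both oxygen sensing and the usual intermembrane rise. My own view is that reduced ubiquinone builds up and slows or reverses the enzyme, making it release ROS into the matrix.

The design needs animals without NDI1, both wild type and complex I deficient, and a measurement inside the matrix. Express matrix-targeted roGFP in all four groups, avoiding any additional GFP reporter. On a microscope with conventional excitation, follow the 400/484 nm ratio in slices or dispersed cells before, during and after hypoxia. An increase means oxidation. End each recording with 0.1 mM hydrogen peroxide to verify that the probe responds, and compare each group's direction of change with that of plain wild type.

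The investigator should therefore breed the two missing groups and add matrix recordings to the planned intermembrane ones before describing signaling as normal.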